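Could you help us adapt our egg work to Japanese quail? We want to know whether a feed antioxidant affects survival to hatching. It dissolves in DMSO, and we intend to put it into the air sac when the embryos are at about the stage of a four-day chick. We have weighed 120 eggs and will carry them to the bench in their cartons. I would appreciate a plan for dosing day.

Lay each egg on its side the moment you have dosed and sealed it, and only then reach for the next. Working through a carton would leave the first eggs blunt end up for minutes. In early chicks, that much delay is reported to cost embryos, probably because they float to the top of the yolk, right below the concentrated DMSO.

Make the quick sequence easy by labelling shells, melting paraffin and setting out a cradle for horizontal eggs in advance. Alternate among randomly assigned treatments. For each egg, disinfect, drill, dispense onto the inner membrane without puncturing it, seal and lay it down. Notes come afterwards, and incubation continues with the eggs lying flat.

The chick warning has no controlled comparison behind it, and it may not carry over to quail. Begin with a pilot of DMSO-only and untouched eggs, using well below the chicken volume of 20 µl because yours are much smaller. If candling shows excess solvent-group deaths, examine delays and punctures before lowering the volume further. Confirm tissue uptake before calling the antioxidant harmless.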